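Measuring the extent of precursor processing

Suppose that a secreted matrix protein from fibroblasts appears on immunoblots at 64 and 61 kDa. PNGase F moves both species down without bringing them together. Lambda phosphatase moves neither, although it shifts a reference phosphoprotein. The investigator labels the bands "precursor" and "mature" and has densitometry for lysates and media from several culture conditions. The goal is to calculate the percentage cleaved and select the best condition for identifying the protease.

A percentage calculated now could report the unphosphorylated fraction as cleaved and launch a search for a nonexistent protease. A doublet can withstand each enzyme separately and still merge when given both. Glycans may obscure a small mobility change, or glycans or folding may keep the phosphatase from its target. The reference protein demonstrates activity but rules out neither possibility.

Establish what the bands are before quantifying them.

1. Divide one lysate into mock, phosphatase, PNGase F, and double-digest aliquots. Divide the conditioned medium likewise.
2. Keep buffers and incubations identical throughout. Include protease inhibitors and omit phosphatase inhibitors.
3. Denature every aliquot and counter the SDS with nonionic detergent. In the appropriate tubes, digest with PNGase F first, then add phosphatase with its cofactors.
4. Run adjacent lanes on a gel that resolves the deglycosylated species.
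5. Compare the gap after PNGase F alone with the gap after both enzymes. This is the comparison on which the assignment depends.

Judge each pair separately, since cellular and secreted doublets may have different causes. Merging with PNGase F alone implicates N-glycans. Merging that requires phosphatase, with or without deglycosylation, points to phosphorylation. In that case, verify that the single band holds roughly the summed signal, since destruction of one form also leaves one band. Phosphatase inhibitors or inactivated enzyme should preserve the pair. Confirm with mass spectrometry, site mutants, or a Phos-tag gel of deglycosylated material.

Survival of a complete double digest strengthens the case for cleavage, but O-glycosylation, alternative initiation, and resistant phosphate remain possible. Once cleavage has independent support, calculate the percentage as 100 × lower-band signal / combined signal.

Evidence for this false negative is narrow, and its frequency among endogenous proteins is unknown. Until the combined digest is run, report that phosphatase left the glycosylated protein's mobility unchanged and that phosphorylation is unresolved.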